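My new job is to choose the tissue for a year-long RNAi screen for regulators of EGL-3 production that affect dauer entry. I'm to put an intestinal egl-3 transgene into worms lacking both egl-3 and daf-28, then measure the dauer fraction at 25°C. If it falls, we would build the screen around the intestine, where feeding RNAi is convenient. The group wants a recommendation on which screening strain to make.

The screen depends on the intestine normally supplying EGL-3 that matters for dauer. Would a lower dauer fraction tell me that? It wouldn't. In this background, intestinal and neuronal transgenes both reverse most of the defect, although expression of INS-4 and INS-6 is detected only in neurons. Even a construct aimed at muscle, which normally has no EGL-3, partly rescues. I could get a convincing result and spend a year in the wrong tissue.

Secreted enzyme might explain this, as might local processing of other insulins or promoter leak into neurons. None is established. The pattern comes from one assay, and other labs get different answers with other phenotypes, including full rescue from just one cell group. I need to see how our strain behaves.

1. I'll express EGL-3 separately in the substrate-producing neurons, intestine and muscle, each with a co-transcribed fluorescent reporter. That confirms expression, though it can miss weak leak.
2. I'll score two or three lines per construct against their non-transgenic siblings at 25°C, keeping the daf-28 background. I won't assume muscle is a negative control.
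3. If only the neurons rescue, they become my candidate. If others rescue too, I'll record those transgenes as sufficient.
4. I'll remove native EGL-3 from each candidate tissue in daf-28 animals and look for increased dauer entry, running single-copy rescue alongside.

The fourth step carries the decision, because it tests the supply our screen would disturb. It's the first thing to try, though it isn't an established method in this assay. Redundant sources could also hide the effect of a single removal, so if neither neurons nor intestine matter alone, I'll remove the enzyme from both.

I'll recommend making the removal strains first, and committing to an intestinal screen only if they show an intestinal contribution.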